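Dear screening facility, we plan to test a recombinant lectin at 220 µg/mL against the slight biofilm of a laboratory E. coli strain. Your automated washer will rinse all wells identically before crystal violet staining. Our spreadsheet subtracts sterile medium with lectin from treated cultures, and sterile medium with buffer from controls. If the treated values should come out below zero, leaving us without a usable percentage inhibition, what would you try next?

Uneven hand washing is normally the first suspect, but the washer removes that source of variation. We would start with the fact that your two groups lose different amounts in the spreadsheet, each estimated where there are no bacteria. Such estimates fail when the cells themselves alter the background. A clearly negative answer would expose the failure, because one part of a signal cannot exceed the whole.

For you, that would mean the lectin contributes more colour alone than it does in the culture. It probably forms a dye-binding layer on the plastic, which bacteria may degrade or crowd out, though this hasn't been established. Rounding up to zero would then have you announce complete inhibition when the biofilm might be untouched.

We would therefore recalculate before running anything new. Added protein really can stain sterile wells more than cultures, so its background cannot be assumed to carry over. Please keep all four groups on each plate and send us the unprocessed absorbances to plot. We will take sterile medium with buffer from both culture groups, compare them across independent experiments, and report the gap between the two sterile groups as interference. We advise this even if your values stay positive. We will also check that untreated cultures clearly exceed their blank, so that there is something to inhibit. If the answer remains ambiguous, book microscopy of the attached cells.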